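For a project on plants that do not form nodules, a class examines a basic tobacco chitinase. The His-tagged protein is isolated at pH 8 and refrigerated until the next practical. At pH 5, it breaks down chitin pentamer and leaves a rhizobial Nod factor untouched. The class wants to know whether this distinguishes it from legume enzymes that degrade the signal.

**1. Has a difference been established?**
It has not. This workflow can conceal Nod factor hydrolysis even when chitin digestion looks healthy, so the pentamer cannot vouch for the negative tube.

**2. How would you give the tobacco enzyme a fair test?**
Purify it again in cold phosphate buffer at pH 7.5, provided that is well away from its pI. As soon as it leaves the nickel resin, mix it with an equal volume of glycerol and lower the pH to 7.0 using 500 mM sodium acetate, pH 4.0. Use it straight away, letting a large dilution deal with the imidazole in place of dialysis. Incubate 0.25 µg/mL enzyme with 60 µM Nod factor for 12 hours at 37 °C in 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO and 10 µg/mL BSA. Look for acylated fragments absent from an empty-vector reaction.

**3. Which change matters most?**
That is unknown, so adopt them together. Their success is documented for just one chitinase. If cleavage remains absent, divide one fresh batch among pH 5, 6 and 7.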